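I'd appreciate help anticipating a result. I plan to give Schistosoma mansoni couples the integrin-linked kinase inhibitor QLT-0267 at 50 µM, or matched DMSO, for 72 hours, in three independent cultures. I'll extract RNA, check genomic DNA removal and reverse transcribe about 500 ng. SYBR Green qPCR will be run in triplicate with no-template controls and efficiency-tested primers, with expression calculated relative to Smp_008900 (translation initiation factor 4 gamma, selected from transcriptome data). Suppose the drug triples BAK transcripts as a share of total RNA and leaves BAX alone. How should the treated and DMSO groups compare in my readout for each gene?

Let's start with what relative qPCR assumes: the reference must remain a steady share of the RNA. That is easiest to satisfy in uniform cultured cells, whereas we have whole male and female worms, whose reproductive tissues may respond disproportionately to the drug. Could that, or a direct drug effect, move Smp_008900?

To erase a threefold BAK increase, the reference would itself have to triple. To give BAX a false doubling, it would have to halve. For a broadly expressed translation factor selected from transcriptome data, modest drift is more plausible than either. A general loss of RNA from sick worms largely cancels because we load equal amounts. That equal input also gives us a free check, since the raw reference Cq should be similar between groups.

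We should therefore see BAK at roughly three times the DMSO level and BAX at roughly the same level as DMSO. With efficiencies near 100%, BAK's ΔCq (target minus reference) will be about 1.6 cycles lower in treated couples, while the ΔΔCq for BAX will be near zero. Those values describe the couples as a whole.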